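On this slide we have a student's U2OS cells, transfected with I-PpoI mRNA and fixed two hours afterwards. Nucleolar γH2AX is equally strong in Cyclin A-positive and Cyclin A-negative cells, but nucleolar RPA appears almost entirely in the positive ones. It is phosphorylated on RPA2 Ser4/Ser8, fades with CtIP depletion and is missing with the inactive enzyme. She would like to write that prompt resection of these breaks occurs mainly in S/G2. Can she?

A single fixation gets you into trouble when the nuclease has been working for four hours or more. By then G1 cells are gathering RPA too, possibly through repeated cutting, and the difference between phases can disappear. But look at when she fixed. At two hours, that prolonged exposure has not happened. Both groups are damaged, and her controls support resection. So she should simply divide RPA-positive damaged cells by all damaged cells in each group, compare the fractions across replicates, and write her sentence as planned.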